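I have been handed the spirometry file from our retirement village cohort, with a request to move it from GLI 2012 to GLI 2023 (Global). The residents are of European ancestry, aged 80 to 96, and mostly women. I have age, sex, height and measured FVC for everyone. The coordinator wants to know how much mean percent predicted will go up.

It may go down. GLI 2023 was refitted with one weight per ancestry group and sex, and Europeans dominate its oldest data. Its age curve apparently absorbed that changing mix, though this explanation is unconfirmed. The old predictions do not bound it: at average height, its FVC exceeds even the European prediction after about 78 in women and 91 in men. I will evaluate both equations for each resident, multiply old percent predicted by old prediction / new prediction, and summarize by sex and age before promising any direction.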